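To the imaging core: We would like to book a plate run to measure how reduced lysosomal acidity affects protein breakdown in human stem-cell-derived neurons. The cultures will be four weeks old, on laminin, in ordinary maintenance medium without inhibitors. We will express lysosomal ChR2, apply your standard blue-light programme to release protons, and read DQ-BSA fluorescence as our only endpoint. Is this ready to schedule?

Reply: One step in your plan is assumed and never measured, namely that adding an exit for an ion will deplete it from a compartment that is still being filled. A pump that moves charge is held back by the voltage it builds. Give charge a way out, and pumping may increase by more than the new exit removes.

This is probably why ChR2 makes lysosomes more acidic in HEK293T cells, where it also increases DQ-BSA degradation. Your neurons will have working V-ATPase too. The evidence comes from one cell line, so I can only suspect the same outcome, but you could end up reporting that less acidic lysosomes digest protein faster when you had actually acidified them.

Please let us run a pilot first, since conducting protons does not guarantee that an opsin will raise pH. In HEK293T cells, ChR2 does so only with V-ATPase blocked, whereas the chloride pump NpHR3.0 needs no inhibitor. Bring neurons expressing mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin, plus controls with just the tag and reporter. We will stimulate at 594 nm and image with dim 488 nm light. If the effect carries over, pHluorin should brighten within a few minutes while the controls stay flat. Book the plate once you have seen that.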